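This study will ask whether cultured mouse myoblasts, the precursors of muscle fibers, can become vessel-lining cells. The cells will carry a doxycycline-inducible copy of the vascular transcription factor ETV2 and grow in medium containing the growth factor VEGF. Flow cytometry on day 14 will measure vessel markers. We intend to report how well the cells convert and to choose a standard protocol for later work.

Most people would begin by inducing again and again to reinforce conversion, then reading one endpoint. A negative result from that design would not show that myoblasts cannot convert. In zebrafish embryos with body-wide, heat-inducible Etv2, four inductions 12 hours apart abolish the muscle-to-vessel response produced by one. If myoblasts share that behavior, we would discard a workable approach.

A pulse alone could also mislead, because in human pluripotent cultures three continuous days of ETV2 can turn most cells into vessel progenitors. Neither system tells us which schedule mouse myoblasts need, so we will proceed as follows.

1. We will divide each independent culture among five arms: no induction, a one-day pulse, four separate one-day pulses on alternate days, five continuous days followed by withdrawal, and continuous induction throughout. These durations are starting choices.
2. Cells lacking the inducible gene will receive matching doxycycline and medium changes, to reveal effects of the treatment itself. VEGF will be kept constant.
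3. We will sample on days 2, 5 and 14, so that an early response that later fades is recorded. Each arm that stops induction will also be sampled 48 hours after its final washout, to match recovery times.
4. At each sampling, we will measure viability, total live cells, the early marker KDR and later markers such as CD31 and von Willebrand factor.
5. We will calculate yield as live marker-positive cells divided by cells seeded, separately for early and mature markers. A percentage among survivors alone could favor a schedule that kills most of the culture.

Conversion will be reported separately for each schedule. If markers fade and then return, we will lengthen recovery before harvest. If they remain absent after repeated or sustained induction but persist after one pulse, we will use the pulse. Otherwise, we will adopt the schedule with the highest yield of healthy cells bearing mature markers.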